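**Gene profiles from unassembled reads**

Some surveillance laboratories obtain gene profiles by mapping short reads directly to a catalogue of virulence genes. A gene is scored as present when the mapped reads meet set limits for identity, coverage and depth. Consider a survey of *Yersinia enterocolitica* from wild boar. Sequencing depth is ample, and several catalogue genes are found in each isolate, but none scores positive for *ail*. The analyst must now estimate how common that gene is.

A mapper can count only reads that resemble its reference. When a catalogue represents a gene with a distant version from another species, reads from a true carrier may fail to align or fall short of the reporting limits. Deeper sequencing does not make the two versions more alike.

Assembly screens share this dependence. ABRicate with VFDB, at 80% identity and 60% coverage, can return no *ail* for any *Y. enterocolitica* carrier, yet detect other virulence genes and *Y. pseudotuberculosis ail*. Neither kind of success therefore validates a negative. Divergence is the probable but untested cause, and the evidence is confined to one gene and configuration, so each pipeline needs its own check.

Begin by tracing the catalogue's *ail* entry to its source species. Then perform the essential test, which is to process reads from a known *Y. enterocolitica* carrier at comparable depth with identical settings. If the gene is missed, the survey has not measured its prevalence.

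Next, assemble the reads and annotate the contigs with a program such as Bakta. Extract the candidates and align them to *Y. enterocolitica ail*, because OmpX and other relatives may be annotated similarly. Acceptance limits should separate known carriers from non-carriers, which indiscriminate loosening may not achieve. Mapping may remain adequate for routine use once it includes a same-species reference and passes these controls.

Finally, examine sequence types and accompanying markers. Biotypes 2–5 generally possess *ail*, *ystA* and a virulence plasmid that may be lost during culture. Biotype 1A generally lacks these and possesses *ystB*. An *ail*-negative isolate with *ystA* or virulence plasmid genes deserves reinspection.

An interim report should say that the search gave no hits and that carriage is undetermined. A final report gives the confirmed count with the methods, catalogue version, limits and control results. Neither should treat *ail* alone as proof of biotype or safety, since it occurs in some 1A strains and the clinical significance of 1A is unresolved.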